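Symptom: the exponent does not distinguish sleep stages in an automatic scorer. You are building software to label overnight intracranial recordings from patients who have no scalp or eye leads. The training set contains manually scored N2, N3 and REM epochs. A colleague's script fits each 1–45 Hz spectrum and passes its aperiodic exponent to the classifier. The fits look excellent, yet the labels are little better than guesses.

Likely cause: if the script fits log10 P = b − log10(k + f^χ), this is expected. Intracranially, χ is roughly equal in these three stages. Familiar broadband and 30–45 Hz stage rankings describe straight-line slopes, which also depend on where the spectrum bends.

Fix: keep the model and make knee frequency, k^(1/χ), the leading feature, flagging estimates outside 1–45 Hz. Low values should point to N3, while N2 and REM may need additional features. The pattern is not firmly established, particularly for single epochs, so validate on held-out patients.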